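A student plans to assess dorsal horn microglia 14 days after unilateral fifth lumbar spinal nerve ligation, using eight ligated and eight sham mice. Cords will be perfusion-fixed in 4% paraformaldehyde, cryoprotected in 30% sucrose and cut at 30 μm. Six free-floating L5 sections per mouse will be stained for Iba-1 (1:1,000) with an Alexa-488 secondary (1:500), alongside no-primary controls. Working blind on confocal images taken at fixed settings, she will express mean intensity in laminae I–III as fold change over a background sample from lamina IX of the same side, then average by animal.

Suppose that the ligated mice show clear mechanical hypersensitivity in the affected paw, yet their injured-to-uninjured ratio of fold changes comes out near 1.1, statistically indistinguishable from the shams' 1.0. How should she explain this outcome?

At face value, a ratio of 1.1 says that dorsal horn microglia are barely responding at day 14, and that the hypersensitivity is being maintained by something else. That would be surprising, because this injury normally produces a conspicuous increase in Iba-1 on the injured side that is still present at two weeks.

The reading depends on lamina IX being unaffected by the operation. Her final number is the injured-to-uninjured ratio in the dorsal horn divided by the same ratio in lamina IX. A small, random difference in background would hardly matter, but a large, consistent rise on the injured side would cancel the effect she wants to measure.

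Such a rise is expected here. The L5 spinal nerve carries motor as well as sensory axons, and the injured motor neurons lie in lamina IX of the very segment and side she is sampling. Microglia proliferate and cluster around them within days and remain for weeks, so her background sample contains specific, injury-induced Iba-1 signal. For illustration, a 2.2-fold dorsal increase divided by a 2.0-fold ventral increase gives exactly 1.1. Shams have neither increase and give 1.0. Blinding and fixed settings cannot prevent this, and the no-primary controls will not reveal it because the staining is real.

She can check using the images she already has. She should compare unnormalised intensities between sides, separately for laminae I–III and lamina IX, expecting both to be raised after ligation. She should then subtract background estimated from the no-primary sections or microglia-free patches of tissue, and recalculate the dorsal injured-to-uninjured ratio for each mouse. Cell counts or Iba-1-positive area would provide useful confirmation.

The most likely explanation is that her normalisation has divided out a real dorsal horn response. The result cannot be taken as evidence of hypersensitivity without microgliosis.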